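Laboratory stocks carry genetic changes beyond those for which they are kept, and the effects are easily assigned to the wrong cause. A viral mutant and its repaired control, for example, may be exactly as intended at the target gene yet differ at many other sites, through mutations fixed during isolation and passage. A difference in their behaviour is then credited to the one change on the label.

**Worked case**

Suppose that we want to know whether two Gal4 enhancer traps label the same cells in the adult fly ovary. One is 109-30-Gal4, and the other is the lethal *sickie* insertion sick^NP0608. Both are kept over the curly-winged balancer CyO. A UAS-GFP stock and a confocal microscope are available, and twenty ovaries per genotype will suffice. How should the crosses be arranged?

These stocks, like the viruses, are known by one property, in this case an expression pattern. If we combined them to see whether the pattern widened, we would expect one third straight-winged adults, and might blame their absence on excess Gal4. Unlike the scattered viral mutations, however, the hidden defect comes with the insertion itself, so cleaning up the background would not remove it.

The driver 109-30-Gal4 also lies in *sickie* and fails to complement sick^NP0608. It must be handled as a mutant chromosome, with about zero adults expected to carry both. Cross each driver separately to the same UAS-GFP stock, select straight-winged daughters, and compare age-matched ovaries under identical imaging settings.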